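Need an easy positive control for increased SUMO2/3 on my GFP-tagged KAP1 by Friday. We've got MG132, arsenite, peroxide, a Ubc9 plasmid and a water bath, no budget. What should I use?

Use heat shock. Float a sealed dish in the water bath at 43 °C for 30 minutes, 24 to 48 hours after transfection, and lyse immediately, since the response reverses during recovery. This reliably raises global SUMO2/3 conjugation, although KAP1 is already well modified, so its increase may be modest.

1. Include a 37 °C dish and, if available, heated cells expressing GFP alone.
2. Lyse in 1% SDS with 20 mM fresh NEM if you have it, then boil and shear before spinning. This stops SUMO proteases and recovers conjugates that heat makes insoluble.
3. Dilute tenfold in Triton buffer and pull down GFP for two hours.
4. Run a 6% gel and blot for SUMO2/3 and GFP. Look for a ladder above the main band at roughly 130 to 140 kDa, and normalise to recovered GFP.
5. Blot the input too, where a heavier SUMO2/3 smear confirms that the shock worked.

With Friday looming, cotransfect a spare dish with Ubc9 now. KAP1's PHD domain recruits it directly, making this a good fallback if heat raises only the global smear. If your cells are already transfected, use 10 µM MG132 for four hours as the backup instead.

Skip peroxide, which can inhibit the SUMO enzymes and trigger damage signalling that lowers KAP1 SUMOylation. Arsenite is also less predictable than heat.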